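Anyone blotting for curli, a bacterial fibre, might expect the acid treatment used on cultures to work on gut tissue. Yet one round can leave the fibres stuck in the gel well and the expected band missing, possibly because debris shields them. Three rounds are advised.

A virologist might equally expect hepatitis E virus to be bare once its wrapping protein is gone. Some cells wrap it in membrane regardless, hiding it from antibodies, so positive sera appear inactive. Both workers are trusting a reagent to reach something that may be covered.

**Exercise**

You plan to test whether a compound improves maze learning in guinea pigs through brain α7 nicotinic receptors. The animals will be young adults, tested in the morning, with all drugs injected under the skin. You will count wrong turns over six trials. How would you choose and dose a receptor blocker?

**Solution**

Potency against an exposed target says little about a sheltered one. The blocker matches the acid or antibody, the receptors match the fibre or virus, and the blood–brain barrier supplies the shelter. Poor entry would preserve the learning benefit and wrongly exclude α7. Harsher treatment is no option in a living brain, so the remedy lies in drug selection.

Choose by measured brain occupancy. In mice, the standard antagonist methyllycaconitine may occupy only about 16% of receptors at 10 mg/kg, too few for a negative to be decisive, whereas that dose of NS-6740 reaches about 98%. Laboratories report mixed results with methyllycaconitine, and neither figure can be assumed for guinea pigs. Check by forebrain radioligand binding in about four animals per dose, using the maze schedule. Take a nearly saturating dose, verify that it blocks a known α7 agonist without affecting performance alone, and test it against a low effective dose of your compound.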